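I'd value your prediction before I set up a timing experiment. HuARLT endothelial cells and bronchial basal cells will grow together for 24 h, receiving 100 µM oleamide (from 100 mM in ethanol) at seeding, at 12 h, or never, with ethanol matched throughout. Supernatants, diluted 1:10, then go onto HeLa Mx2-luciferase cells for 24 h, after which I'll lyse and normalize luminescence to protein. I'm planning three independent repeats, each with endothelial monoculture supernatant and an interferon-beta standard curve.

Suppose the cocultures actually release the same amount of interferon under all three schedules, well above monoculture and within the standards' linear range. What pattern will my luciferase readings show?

The reporter cells receive everything left in the supernatant, so oleamide carryover is the first thing to consider. After dilution they will see at most 10 µM, probably less because oleamide partitions into cells and onto plastic, and serum protein will bind some of the remainder. If that suppressed the reporter, both treated schedules would read low despite equal interferon. However, oleamide's relevant action is closing gap junctions, usually at tens of micromolar. HeLa cells are poorly coupled anyway, and interferon activates Mx2 through each cell's own receptor and JAK–STAT pathway, which needs no junctions. Substantial suppression would require a separate effect that I have no good reason to expect at this dose.

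Ethanol is 0.1% in the coculture and 0.01% on the reporters for a single addition, which is both matched and too little to disturb signaling. Neither it nor the residual oleamide is likely to harm the HeLa cells appreciably. Protein normalization handles small differences in cell number, and removing the medium before lysis leaves little of either to meet the luciferase reaction.

Oleamide is also poorly soluble at 100 µM, and interferon-beta is fairly sticky, so precipitate could conceivably remove some before transfer. It would have to capture a sizeable fraction in competition with a vast excess of medium protein, which is unlikely. Ordinary losses to tubes and tips should be shared by all schedules.

I expect about equal normalized luminescence whether oleamide was added at seeding, at 12 h or never, with all three well above endothelial monoculture and giving similar interferon values on the standard curve. If the real experiment shows a drop, adding oleamide to untreated coculture supernatant just before dilution would check whether it arose in the reporter, but your plan should read correctly as it stands.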